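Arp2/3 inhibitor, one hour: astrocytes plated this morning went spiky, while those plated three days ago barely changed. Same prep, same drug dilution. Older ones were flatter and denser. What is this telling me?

Most likely, your freshly plated astrocytes depend more on Arp2/3 for their shape. Spreading cells push out lamellipodia made of branched actin, and when branching stops, those sheets retract and leave bundled actin behind as spikes. After three days, stress fibers, mature adhesions and neighbors hold the outline in place, so the drug can work with little visible effect.

The young cells' response suggests the drug is active, but age and density are confounded. Crowded cells also have fewer free edges on which to show a change.

To separate these, plate sparse and dense cultures and treat each at about four hours and three days, with matched DMSO controls. If sparse older cells respond, density is the main factor. If only fresh cells do, it is spreading state. Replating some older cells should then restore the response. When you replate, you could also compare poly-L-lysine with fibronectin, since strong adhesion can mask filopodia in some fibroblasts, though that may not hold for astrocytes or this drug.

Film the drug addition if you can, because retraction fibers are left behind as an edge withdraws, whereas filopodia grow outward. Also stain for ARPC2 or cortactin, since loss from free edges would suggest the drug is acting in older cells. If that staining persists, try two to four hours or a dose series (50 to 200 µM if this is CK-666, with CK-689 as the inactive control).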